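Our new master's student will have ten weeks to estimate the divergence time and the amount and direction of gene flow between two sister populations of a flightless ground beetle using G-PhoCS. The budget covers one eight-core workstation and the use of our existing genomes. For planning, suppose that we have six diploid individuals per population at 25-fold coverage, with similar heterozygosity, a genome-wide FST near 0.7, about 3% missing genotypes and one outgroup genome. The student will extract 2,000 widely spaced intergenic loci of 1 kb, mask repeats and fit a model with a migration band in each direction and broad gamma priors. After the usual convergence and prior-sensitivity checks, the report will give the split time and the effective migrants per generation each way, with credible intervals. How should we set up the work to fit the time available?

Computing time is the first thing to weigh. Thirteen diploid genomes at 2,000 short loci make a moderate G-PhoCS problem, and we would expect chains to take days, perhaps a week or two, although only the first runs will tell us. With eight cores, replicate chains and alternative priors can run side by side, so we see no reason to cut the data in advance.

Could the split time and migration be impossible to separate? That would be a serious risk if the populations were barely differentiated, since a recent split and heavy exchange can look alike. At an FST near 0.7, much of the ancestral variation should have sorted, and recent migrant haplotypes should stand out. An old split with a trickle of migration may still trade off against a younger one, but 2,000 loci give us a reasonable chance of resolving that. Gene flow may be near zero, in which case upper bounds and an unresolved direction are a legitimate result.

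Similar heterozygosity argues against a severe bottleneck in one population driving the FST. With 25-fold coverage and 3% missing genotypes, calling errors are unlikely to dominate, and the program integrates over unknown phase. Short, widely spaced intergenic loci suit its assumptions about recombination and selection reasonably well. An uncertain mutation rate will affect any conversion of the split into years, but it cancels out of effective migrants per generation.

We will go ahead as designed. The student can spend the first two weeks extracting and masking loci, and the third on short runs to tune the sampler and set chain lengths. Weeks four to seven go to the main chains and the planned prior comparisons, with week eight for convergence checks and any extensions. That leaves a fortnight to write up the split time and migration each way, with their credible intervals.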